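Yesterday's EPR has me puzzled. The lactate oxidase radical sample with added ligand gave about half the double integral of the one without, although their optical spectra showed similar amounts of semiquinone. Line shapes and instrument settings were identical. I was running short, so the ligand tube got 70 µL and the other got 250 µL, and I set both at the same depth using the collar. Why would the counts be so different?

The different fill volumes are by far the likeliest cause. The spectrometer counts spins within the cavity's sensitive region, which is roughly 2 to 2.5 cm long at X-band and strongest at its centre. In a standard tube of 3 mm bore, 250 µL stands about 35 mm high and spans that region, whereas 70 µL stands only about 10 mm. The collar puts the tube bottoms in the same place, so the short sample both underfills the cavity and probably sits below its centre. That could easily halve the integral at the same radical concentration.

If you still have the tubes, keep them cold if frozen, measure the column heights and rerun the short one centred in the cavity. A larger signal shows that position contributed, although centring won't recover all of the difference. To rescue the comparison, put 70 and 250 µL of one stable standard, such as 100 µM TEMPOL, into matching tubes and run them at yesterday's depth and temperature, at nonsaturating power. If they also differ about twofold, you have both the explanation and a correction factor. Don't simply divide by volume, because much of the longer sample contributes little.

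Next time, use matched tubes with equal fills, ideally 250 µL. When protein is short, either centre 70 µL of every sample, including the standard, or dilute to 250 µL with anaerobic buffer while maintaining the ligand concentration. Filling the cavity makes positioning much less critical.

If a gap survives matched filling, check power saturation, since flavin radicals saturate easily and ligand can change relaxation without changing line shape. Quartering the power should halve each signal, so keep lowering it until that holds for both. After that, suspect oxidation during loading, which a small sample suffers more readily, and repeat with both tubes filled anaerobically. For now, these data give you no reason to think the ligand reduces the radical yield.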